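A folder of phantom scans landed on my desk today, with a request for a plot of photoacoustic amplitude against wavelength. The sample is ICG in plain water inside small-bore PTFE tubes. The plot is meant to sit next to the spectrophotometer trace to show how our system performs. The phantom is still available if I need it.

That pairing worries me, because ICG clings to PTFE and seemingly aggregates. A plot alone could show a redshift of about 20 nm, with more even bands, and everyone would blame the system. The exact size is poorly established. I'll open the cross-sections and look for a bright rim, then rescan with copper and nickel sulfate in the same tubing. Copper will supply the calibration, and nickel's agreement with its cuvette trace will test it. If nickel agrees and only ICG has a rim, I'll attribute the mismatch to the dye and its container.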